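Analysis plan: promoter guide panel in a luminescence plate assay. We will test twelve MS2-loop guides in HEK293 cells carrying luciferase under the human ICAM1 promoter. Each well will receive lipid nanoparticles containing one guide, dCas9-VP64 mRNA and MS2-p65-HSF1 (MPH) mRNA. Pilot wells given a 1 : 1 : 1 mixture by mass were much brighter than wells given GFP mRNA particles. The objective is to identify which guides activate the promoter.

Pilot brightness will count as inconclusive, because surplus MPH can drive transcription whatever the guide. Before scoring the panel, we will titrate separately packaged MPH above and below a dCas9-VP64 : MPH : guide mass ratio of 0.8 : 0.00625 : 1, including zero, with the other RNAs fixed. That starting point has limited support, so our own curve will decide. Each level will pair a candidate with a scrambled MS2-loop guide. We will adopt the lowest level giving nearly the largest luminescence difference with scrambled wells near untreated, then score every guide against scrambled there.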